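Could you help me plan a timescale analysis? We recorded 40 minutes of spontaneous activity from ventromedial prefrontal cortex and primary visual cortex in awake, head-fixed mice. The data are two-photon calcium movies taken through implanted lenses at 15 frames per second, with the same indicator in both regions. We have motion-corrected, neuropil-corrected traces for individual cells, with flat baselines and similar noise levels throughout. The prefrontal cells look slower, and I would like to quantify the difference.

Most people would begin by fitting each cell's autocorrelation and comparing the regions directly, and that is the right plan here.

Long ventromedial prefrontal timescales deserve extra suspicion in smoothed fMRI, where poor signal near the sinuses can behave like slow noise. The evidence there varies by lab, so anyone with such scans should plot decay against temporal signal-to-noise ratio to check. You measured fluorescence, which is unaffected by magnetic susceptibility, and your baselines and noise levels suggest no comparable regional problem. You have no reason to regress signal quality out of your estimates.

1. Subtract each trace's mean and compute its autocorrelation, normalized to one at zero lag. Start with lags out to about 100 seconds, and extend them if the curves are still falling.
2. Fit A(t) = a·exp(−bt) + c to the positive lags. Overlay the fits on a sample of curves to confirm that the shape is reasonable.
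3. Calculate when each fit reaches 0.1, which is ln[a/(0.1 − c)]/b. Flag cells with c ≥ 0.1, because they never cross, along with any whose fit starts below the threshold. Report how many you flag in each region.
4. Take the median across cells for each region in each mouse.
5. Subtract the visual median from the prefrontal median within each animal, and report the average difference with a confidence interval. Your sample size is the number of mice.
6. Repeat with a couple of nearby thresholds to confirm that the ordering holds.

Describe the values as calcium signal timescales, since the indicator's own decay contributes to them in both regions. If the prefrontal values are consistently longer across animals, you can report that activity there is more persistent under your recording conditions.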